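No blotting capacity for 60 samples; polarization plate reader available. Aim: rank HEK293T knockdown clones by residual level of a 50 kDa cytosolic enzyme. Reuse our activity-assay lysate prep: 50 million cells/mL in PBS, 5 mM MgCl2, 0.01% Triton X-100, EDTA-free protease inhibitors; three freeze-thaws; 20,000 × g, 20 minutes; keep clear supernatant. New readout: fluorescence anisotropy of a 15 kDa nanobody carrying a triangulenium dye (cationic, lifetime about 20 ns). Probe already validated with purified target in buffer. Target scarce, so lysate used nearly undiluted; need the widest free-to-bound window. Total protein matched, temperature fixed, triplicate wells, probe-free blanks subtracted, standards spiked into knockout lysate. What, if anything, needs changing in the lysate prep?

Your window depends on the free probe tumbling quickly. A 15 kDa nanobody should have a rotational correlation time near 6 ns, and the 65 kDa complex about 25 ns. With a 20 ns lifetime, those give roughly 23% and 55% of the limiting anisotropy. That is a good separation, but anything else that slows the probe will eat into it.

Triton micelles could carry the dye, but 0.01% is about 0.16 mM, somewhat below the critical micelle concentration, and lysate lipids and proteins will take up some of it. Your protein concentration should be around 5–10 mg/mL, enough to raise viscosity only modestly, and you match it across samples. Probe-free blanks cover autofluorescence and most scatter, while the inhibitors limit release of dye by proteolysis.

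The supernatant also contains RNA. Freeze-thawing releases ribosomes, 5 mM magnesium helps keep them intact, and 20,000 × g for 20 minutes leaves most of them in suspension. At 10–20 pg of RNA per cell, you could have 0.5–1 mg/mL, or millimolar nucleotide, plus any escaped DNA. That is harmless in many activity assays, but your dye is a flat aromatic cation, well suited to binding nucleic acids. PBS screens the charge attraction without preventing stacking. At such an excess, even weak affinity could attach a substantial fraction of probe to particles that barely rotate in 20 ns, making it look target-bound.

Validation in buffer would not reveal this, and the blanks contain no probe. Standards in knockout lysate would account for the average offset, but could not restore the lost window or correct for RNA differences between clones. The size of the effect is unmeasured, but it threatens exactly what you need.

I would therefore add a nuclease digestion after the freeze-thaws and before the spin, using RNase A plus DNase I and keeping the magnesium. Treat clones and knockout lysate identically. Before running all 60, compare the probe in buffer and in digested and undigested knockout lysate, to confirm that digestion leaves the baseline near the buffer value.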